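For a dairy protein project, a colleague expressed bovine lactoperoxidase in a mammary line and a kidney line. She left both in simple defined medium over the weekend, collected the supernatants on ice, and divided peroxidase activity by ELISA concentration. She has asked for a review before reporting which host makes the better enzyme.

These ratios arise from secretion followed by days in medium where hydrogen peroxide forms. For myeloperoxidase, that exposure irreversibly removes activity, differently in each line, while antigen remains. Lactoperoxidase might behave similarly but needs its own test.

She should repeat the cultures in complete medium, protected from light, with and without catalase. She can titrate from 0.5 µM, refresh daily, and supplement harvests with 50 nM. Before measuring activity, she should immunocapture the enzyme and wash off the catalase, which competes for peroxide. Any host difference that catalase erases reflects culture damage.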